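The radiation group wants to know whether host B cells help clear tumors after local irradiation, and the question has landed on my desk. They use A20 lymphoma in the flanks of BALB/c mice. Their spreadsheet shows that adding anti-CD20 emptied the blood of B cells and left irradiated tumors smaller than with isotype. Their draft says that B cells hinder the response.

A20 is itself a B cell tumor, so anti-CD20 may be shrinking it directly. That could outweigh the loss of helpful host cells, and clean blood depletion cannot distinguish the two effects.

I'll test the depleting clone on live, Fc-blocked A20 cells from culture and untreated tumors, separating out host B cells and including isotype and spleen controls. If it binds, I'll repeat the experiment with CD20 knockout A20, once I've shown that it grows, responds to radiation and escapes the antibody's direct action. Meanwhile, the draft should call the B cell role unresolved.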